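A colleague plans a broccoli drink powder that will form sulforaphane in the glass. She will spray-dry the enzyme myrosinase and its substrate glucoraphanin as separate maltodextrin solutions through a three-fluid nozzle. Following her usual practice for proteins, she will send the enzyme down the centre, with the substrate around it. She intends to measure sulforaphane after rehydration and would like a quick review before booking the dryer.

I would reverse the feeds for the first batch. Her layout attends to the enzyme's survival, but the yield depends just as much on the substrate's. With garlic alliinase and alliin, dried in maltodextrin at equal flows, a central enzyme feed gives over a fifth less product than an outer one. That powder is short of usable substrate, and supplying new enzyme afterwards does not bring the yield back.

Whether the broccoli pair behaves this way is unsettled, and myrosinase could need shelter if it is easily damaged at the droplet surface. She should therefore dissolve some of the first powder, let the reaction finish and compare its sulforaphane with that from matching amounts of undried ingredients. If it is low, she should add fresh myrosinase. A recovery would show that substrate remains and active enzyme is lacking, while no recovery would point to missing substrate.

She should book the dryer and begin with the garlic settings: substrate inside, enzyme outside, 3% w/w maltodextrin, 2.5 mL/min per channel and one part enzyme to ten parts substrate by mass.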